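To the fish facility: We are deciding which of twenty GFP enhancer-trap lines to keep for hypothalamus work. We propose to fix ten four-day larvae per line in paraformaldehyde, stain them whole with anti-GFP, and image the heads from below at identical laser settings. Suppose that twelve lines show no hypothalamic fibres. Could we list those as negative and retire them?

You would be reading absence through other tissue. Whatever lies between a target and the lens can hide a real signal, and when specimens are too numerous to uncover individually, it is tempting to accept the obstructed view.

From below, the jaw and gills cover the region you care about. Your errors would lean towards false negatives, and you could discard useful lines with fine or faint projections. Yet dissecting all 200 larvae would take about two working days.

You can expose the brains without dissecting, provided that you change the fixative. Larvae fixed in 2% trichloroacetic acid fall apart after brief collagenase treatment, probably because the acid leaves their connective tissue free of cross-links. Keeping the lines separate, fix anesthetized larvae overnight at 4°C in the acid in PBS with 1% Triton X-100. Wash, digest in 1 mg/mL collagenase for 10–20 minutes until they start to give way, wash again and swirl gently. Stain the released brains for GFP and acetylated tubulin. Call a line negative only when its hypothalamus is still attached and the tubulin tracts there are continuous.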